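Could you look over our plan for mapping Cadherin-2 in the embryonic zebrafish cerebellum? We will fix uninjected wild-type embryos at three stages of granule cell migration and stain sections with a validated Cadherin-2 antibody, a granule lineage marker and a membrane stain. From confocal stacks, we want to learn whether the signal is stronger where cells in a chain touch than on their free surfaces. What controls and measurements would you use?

A hurried analysis would call every bright contact an enrichment, although two touching membranes can give about twice the signal of one. Your membrane stain lets you allow for that.

Interference with migration is a concern when living cells overexpress a cadherin construct. Strongly expressed Cadherin-2 with an ectodomain deletion and an intact tail, for instance, prevents granule cells from joining chains. Live reporters are therefore built without EC2–EC4 and without the tail, then tested against non-expressing neighbors. Your cells will have migrated with only their own cadherin, and the antibody arrives after fixation, so none of that is needed.

1. Process all stages alike, and include sections without primary antibody.
2. Collect unsaturated stacks at constant settings.
3. Outline contacts and free surfaces using the lineage and membrane channels.
4. Subtract background, and compare the cadherin-to-membrane ratio at the two kinds of site.
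5. Summarize by embryo and stage.

Proceed with the antibody staining as you planned it.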